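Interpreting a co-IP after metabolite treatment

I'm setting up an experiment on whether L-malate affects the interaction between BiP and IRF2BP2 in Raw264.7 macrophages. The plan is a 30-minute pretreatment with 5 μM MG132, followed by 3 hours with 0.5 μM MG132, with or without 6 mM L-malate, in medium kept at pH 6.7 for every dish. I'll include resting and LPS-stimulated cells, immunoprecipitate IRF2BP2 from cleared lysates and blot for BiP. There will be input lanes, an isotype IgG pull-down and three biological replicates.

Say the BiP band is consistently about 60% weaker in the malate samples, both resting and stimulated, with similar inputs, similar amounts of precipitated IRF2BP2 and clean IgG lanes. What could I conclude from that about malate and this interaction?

If this result misled you despite clean controls, one unseen step could be malate carrying protons into the cells, since matching medium pH doesn't fix cytosolic pH. But with pKa values near 3.4 and 5.1, malate at pH 6.7 is roughly 97% dianion, and the freely permeant neutral acid is only around 0.1 μM. Proton-coupled transport could add some load, but it would have to outpace buffering and proton export for hours. That is unlikely to explain a 60% loss.

The other unseen step is lysis, which lets mostly ER-resident BiP meet mostly nuclear IRF2BP2. IgG lanes can't exclude binding in the lysate. However, identical extraction should contribute similar binding in both arms, so this limits claims about where the complex forms more than it undermines the difference.

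You could conclude that L-malate treatment reduces BiP's association with IRF2BP2, as measured by co-IP, and that LPS isn't required, under these mildly acidic, proteasome-inhibited conditions. Similar inputs and bait recovery argue against protein loss or poorer precipitation. You couldn't yet say that malate binds either protein or that their contact is direct. Titrating pH-adjusted malate into a binding assay with purified proteins would test for direct disruption.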